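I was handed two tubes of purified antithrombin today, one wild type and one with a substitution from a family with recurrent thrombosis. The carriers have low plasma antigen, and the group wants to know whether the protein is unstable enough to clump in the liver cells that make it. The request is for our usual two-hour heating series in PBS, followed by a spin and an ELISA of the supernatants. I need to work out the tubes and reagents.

What would I conclude if the curves overlapped? I could say very little about a liver cell. Its secretory pathway is thick with macromolecules, which push proteins towards self-association, and PBS supplies none of that pressure. I could end up clearing a faulty variant.

So I need four series, with each antithrombin in both PBS and 30% Ficoll. Each tube gets 25 μl of 1 mg/ml protein and 75 μl of buffer or 40% Ficoll 70. I'll scout 37–70°C in both media, then run triplicates at 2°C spacing around the transitions, leaving matched tubes at 4°C to define 100%.

Viscosity could keep aggregates suspended. After chilling, I'll dilute everything to one low Ficoll concentration, spin at 10,000 × g for 20 minutes and match my standards.

I'll subtract the wild-type midpoint from the variant's in each medium, then see whether that gap becomes more negative in Ficoll, with confidence intervals throughout. The precedent is slim, so before crediting crowding I'd want a Ficoll titration alongside dextran and sucrose.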